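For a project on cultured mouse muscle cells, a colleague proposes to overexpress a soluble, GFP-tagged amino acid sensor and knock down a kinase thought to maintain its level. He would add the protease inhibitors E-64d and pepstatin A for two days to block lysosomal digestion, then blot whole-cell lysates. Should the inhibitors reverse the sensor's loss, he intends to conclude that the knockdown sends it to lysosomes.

Image the sensor in individual control and knockdown cells, each with and without inhibitors, alongside a lysosomal marker such as LAMP1. Include anti-GFP staining, because acidity suppresses GFP fluorescence. His interpretation predicts that the spared protein will collect inside lysosomes, and a lysate cannot test that.

The reason for looking comes from budding yeast lacking the phosphatase Sit4. There, removing the protease Pep4 from the vacuole, the yeast lysosome, produces a large rise in overexpressed Aly2-GFP. Yet the protein accumulates in the cytoplasm, with no GFP buildup in the vacuole. It remains an open question whether long inhibitor treatments do likewise in muscle cells. If they do, he would get exactly the blot he hopes for without any evidence of delivery.

If the sensor appears within lysosomes, he should next seek inhibitor-sensitive breakdown, trying a blot for released GFP first. If it returns in the cytoplasm, he should measure its mRNA and decay before calling it stabilized.

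I would approve the experiment with imaging added, and allow the lysosomal conclusion only once entry and breakdown are both shown.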